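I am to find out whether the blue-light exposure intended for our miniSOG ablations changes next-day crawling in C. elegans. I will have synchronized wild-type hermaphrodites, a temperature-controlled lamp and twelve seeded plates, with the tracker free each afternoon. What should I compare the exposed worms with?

Dark siblings come to mind, but a control with effects of its own can swallow the signal. Bare rough plastic, for instance, removes bacteria, probably by adhesion, and makes a disinfecting coating look weak. Likewise, miniSOG in touch neurons can slow unlit worms, so both sibling groups may be defective. Labs' findings vary, and carrier lines need checking against transgene-free animals.

That problem requires the transgene, though, and my worms are wild type. Their dark siblings really are untreated.

I will randomly assign six plates to light and six to darkness, handling them alike. Next day I will let them settle for 30 minutes, record for 15, and compare speeds with plates as replicates.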